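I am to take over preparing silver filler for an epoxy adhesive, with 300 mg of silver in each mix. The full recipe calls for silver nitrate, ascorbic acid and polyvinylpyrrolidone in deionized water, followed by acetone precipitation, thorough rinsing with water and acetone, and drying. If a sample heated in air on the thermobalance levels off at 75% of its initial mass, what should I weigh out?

I should use 400 mg of powder, which is 300 mg divided by 0.75. I would distrust that calculation for the sodium borohydride version of this recipe, where sodium borate stays through the rinses and remains in the pan alongside the silver. Here ascorbic acid does the reducing, and nothing supplies boron to make that salt. The organic material burns away in air, so the plateau has its ordinary meaning. I will label the jar as 75% silver and start mixing.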